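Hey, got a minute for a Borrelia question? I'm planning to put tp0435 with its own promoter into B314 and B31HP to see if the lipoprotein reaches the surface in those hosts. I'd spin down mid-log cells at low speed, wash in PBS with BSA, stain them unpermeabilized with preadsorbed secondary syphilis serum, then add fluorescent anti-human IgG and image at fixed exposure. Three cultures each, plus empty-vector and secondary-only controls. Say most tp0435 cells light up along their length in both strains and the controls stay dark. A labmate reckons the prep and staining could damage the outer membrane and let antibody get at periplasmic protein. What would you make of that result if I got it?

Let's start with what our controls tell us. Dark secondary-only samples exclude sticky conjugate, and dark empty-vector cells show that the signal depends on tp0435. Neither reports on membrane integrity. A torn empty-vector cell has no TP0435 to reveal, and preadsorption should have removed antibodies to Borrelia's own periplasmic proteins. Damage therefore would not cancel in this comparison, and your labmate's mechanism is a fair one.

How much damage would we need? To explain this picture, we would have to open most cells, along their length, in both hosts and across all the cultures. Spirochete outer membranes are delicate, but Borrelia normally tolerates low-speed spins and washes with BSA. With mid-log cells stained without drying, solvent or detergent, we would expect a damaged minority, often with blebs or patchy staining. Expression of a foreign lipoprotein could weaken the envelope, but wholesale leakiness is hard to square with cultures that grow and swim normally.

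We also have a ready route to the surface, since Borrelia tends to export lipoproteins there unless they are specifically retained.

So I would read that result as TP0435 reaching the surface in both B314 and B31HP, with preparation damage an unlikely explanation. To demonstrate that to your labmate, we can co-stain for periplasmic FlaB, which should be dark in the TP0435-positive cells and bright after methanol treatment. The result would not tell us what fraction of the protein is outside, or whether it is exposed in Treponema pallidum itself.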